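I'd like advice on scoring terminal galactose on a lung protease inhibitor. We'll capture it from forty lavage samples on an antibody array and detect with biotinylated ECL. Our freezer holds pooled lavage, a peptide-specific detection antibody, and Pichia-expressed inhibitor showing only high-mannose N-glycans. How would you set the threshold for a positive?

Be careful about letting a different material represent "nothing". If it moves the readout by itself, genuine effects look small or even reversed. An antiviral coating can seem inactive beside bare steel, because long wet contact with steel already reduces recoverable virus.

Your Pichia protein could be that steel, setting a threshold that galactosylated samples fail. Despite lacking the textbook ligand, such protein can bind ECL, GSL-1 and EEL, even outshining a galactosylated form with ECL. Mannose recognition may explain it. Findings differ among labs, so test yours against buffer-only spots.

For the threshold, digest pooled lavage with β1-4-galactosidase alongside a mock digest. Verify removal independently and confirm equal capture with your antibody. Use the digested wells' mean plus three standard deviations, and require positives also to lose signal when digested.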